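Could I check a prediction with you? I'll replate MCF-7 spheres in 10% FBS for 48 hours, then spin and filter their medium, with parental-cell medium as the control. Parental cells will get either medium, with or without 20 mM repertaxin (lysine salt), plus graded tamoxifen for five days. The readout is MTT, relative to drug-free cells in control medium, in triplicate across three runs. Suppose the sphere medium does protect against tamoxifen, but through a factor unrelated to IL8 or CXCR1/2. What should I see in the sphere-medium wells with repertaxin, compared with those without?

I'd expect a much lower MTT signal with repertaxin, possibly near background at every tamoxifen dose, even though the protective factor has nothing to do with CXCR1/2.

It's the 20 mM that does it. Repertaxin is normally used on cells at roughly 0.1 to a few tens of micromolar, so you're hundreds of times above the top of that range. As the lysine salt, that's about 8.6 mg/ml of an ibuprofen-like compound, and five days in it will very probably stop or kill MCF-7 cells. Would your normalisation take care of that? No, because the reference wells are drug-free. The protection would seem to vanish, which could be mistaken for IL8 dependence. The giveaway would be the same collapse in control medium with repertaxin and no tamoxifen.

Could you have meant 20 µM, or is 20 mM the stock? Check that, then titrate repertaxin alone for five days. At a tolerated dose, the sphere-medium curves should roughly overlap with and without it, both shifted towards higher tamoxifen concentrations than in control medium.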